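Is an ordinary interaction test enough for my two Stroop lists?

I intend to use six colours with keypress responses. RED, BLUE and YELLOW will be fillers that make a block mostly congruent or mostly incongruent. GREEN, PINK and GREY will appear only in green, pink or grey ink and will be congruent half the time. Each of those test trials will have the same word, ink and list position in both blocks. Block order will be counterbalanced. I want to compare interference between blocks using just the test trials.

Block differences can arise when words more often repeat their last required response in one condition. Adjusting for that removes the effect in first blocks of three-colour keypress Stroop tasks, although labs disagree, so people with unbalanced lists should check their own data.

Your test words follow an identical schedule in both blocks. Their response matches, and the distances between occurrences, are therefore equal by construction and give neither block an advantage. Go ahead and fit the usual multilevel `congruency * block_type` model to the test trials, and report its interaction.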